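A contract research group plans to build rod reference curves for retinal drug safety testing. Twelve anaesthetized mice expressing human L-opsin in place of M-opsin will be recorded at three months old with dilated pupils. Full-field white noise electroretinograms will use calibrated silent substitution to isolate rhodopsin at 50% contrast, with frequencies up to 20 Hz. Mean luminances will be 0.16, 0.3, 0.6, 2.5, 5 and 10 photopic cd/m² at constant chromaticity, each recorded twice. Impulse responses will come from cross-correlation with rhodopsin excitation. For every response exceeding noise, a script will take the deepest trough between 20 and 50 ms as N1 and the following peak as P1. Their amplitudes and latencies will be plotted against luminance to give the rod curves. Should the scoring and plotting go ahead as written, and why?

Your script assumes that every response above noise is the same rod waveform, changing only in size and timing, so that is the point to test.

The mouse line helps, because human L-opsin separates cone sensitivity from rhodopsin much better than native M-opsin does. Dilation stabilizes retinal illumination, and constant chromaticity keeps the calculated contrasts fixed. The 20 Hz limit smooths the impulse response and can add ringing, but it covers most of the rod bandwidth and is the same throughout.

The mean light level does more than position a point on your graph, however. It spans 10 ÷ 0.16, or about sixtyfold, and adapts the retina throughout each recording. Towards the top, rod responses may shrink and travel through different pathways while cones become more responsive. A small residual cone contrast, of either sign, could then contribute substantially. Calibration limits that error but cannot ensure perfect silence in every eye, and even perfect isolation would not guarantee a constant waveform.

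The responses at 2.5 to 10 cd/m² could therefore change shape or even polarity, though labs' results on such an inversion are mixed. Your script would still find a trough between 20 and 50 ms, perhaps at the window's edge or after an early positive peak, and would join different components into one smooth-looking curve. Neither the noise threshold nor repeat recording would catch this, since the altered response could be strong and reproducible.

I would not run the scoring and plotting as written. Inspect the averaged waveforms at each luminance first, and score and connect N1 and P1 only where the same negative-then-positive complex can be followed. Report any other waveforms separately, outside the rod reference curves. I am fairly confident that 0.16 to 0.6 cd/m² will give a coherent rod series, and think it more likely than not that the brighter levels will need separate treatment.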